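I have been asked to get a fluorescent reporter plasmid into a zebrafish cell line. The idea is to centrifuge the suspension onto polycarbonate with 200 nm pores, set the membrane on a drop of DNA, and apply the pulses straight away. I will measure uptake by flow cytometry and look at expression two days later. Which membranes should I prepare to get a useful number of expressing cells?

Most people would start with stock membranes and trust the spin, perhaps adding fibronectin. Yet freshly spun INS-1 beta cells receive very little plasmid through bare, polyvinylpyrrolidone (PVP)-coated or fibronectin-coated polycarbonate, and dramatically more through alumina-coated pores. That benefit is unproven in fish cells, but it gives me my starting point. I will compare alumina with stock membranes and an unpulsed control, measuring YOYO-1-labelled plasmid immediately, then expression and cell number at 48 hours. First I will have PVP-coated membranes given about 12 nm of alumina by atomic layer deposition at 90 °C.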